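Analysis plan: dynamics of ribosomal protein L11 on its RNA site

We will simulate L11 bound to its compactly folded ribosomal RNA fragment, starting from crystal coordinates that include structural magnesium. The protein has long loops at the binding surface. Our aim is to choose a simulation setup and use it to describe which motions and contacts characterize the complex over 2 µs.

Production will use fixed-charge water, because O3P with ff19SB/OL3 can disorganize loops, termini and metal sites in ways that resemble improved sampling. With structural magnesium restrained, we will run four 500 ns replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, then extend both. Interface and RNA tertiary contacts will be scored throughout, since OPC can disrupt them after an uneventful start. Evidence for interface loss is sparse, so the paired runs will test it here. Extra motion will count as sampling only after separate protein and RNA RMSD and direct viewing show no damage.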